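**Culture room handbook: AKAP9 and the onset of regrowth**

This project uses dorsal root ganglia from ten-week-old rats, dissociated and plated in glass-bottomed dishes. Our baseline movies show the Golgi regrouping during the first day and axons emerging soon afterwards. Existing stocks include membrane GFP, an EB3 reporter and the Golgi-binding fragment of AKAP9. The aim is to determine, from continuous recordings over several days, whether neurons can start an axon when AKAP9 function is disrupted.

Use BFP-marked CRISPR knockout for every multi-day recording, and restrict the fragment to short assays at about 24–36 hours. Extended fragment expression harms viability. Sick neurons then swell the count of failures, and those that last may be the ones expressing least.

1. Nucleofect immediately after dissociation, allowing one rat, or around one million cells, per reaction. Early delivery gives existing AKAP9 time to turn over, making knockout fast enough to block initiation.
2. Use 0.5–1 µg each of membrane GFP and the AKAP9-targeting Cas9 plasmid, with a 2 µg ceiling, and exchange the medium at two hours. GFP outlines axons, while BFP identifies cells that received Cas9.
3. Prepare a non-targeting control and preferably independent guides, to distinguish AKAP9 loss from delivery or off-target effects. Green neighbours lacking BFP offer a comparison within the dish.
4. Fix sister dishes at 48 hours and label AKAP9 and GM130. Depletion cannot be assumed at 24 hours, and the supporting evidence is slim, so each guide needs validation.
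5. Check loss of γ-tubulin recruitment by GM130/γ-tubulin proximity ligation. Fix controls at the same time, because recruitment is transient.
6. Acquire images at 10–20 minute intervals from hour 24 to hour 64. Keep exposures near 20–50 ms to limit light damage.
7. Mark the first sustained axon with group identities hidden. For each rat, divide initiating neurons by viable neurons that had no axon at the start. Record deaths and pre-existing axons apart, and require survival similar to controls, or the result could reflect ill health.
8. Run fragment staining at 24 hours or short EB3 movies around 36 hours, since knockout alone cannot single out the Golgi pool. Track survival locally, as the fragment's safe window is poorly defined.

Most knockout neurons should remain axonless. This does not establish whether AKAP9 helps existing axons elongate.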